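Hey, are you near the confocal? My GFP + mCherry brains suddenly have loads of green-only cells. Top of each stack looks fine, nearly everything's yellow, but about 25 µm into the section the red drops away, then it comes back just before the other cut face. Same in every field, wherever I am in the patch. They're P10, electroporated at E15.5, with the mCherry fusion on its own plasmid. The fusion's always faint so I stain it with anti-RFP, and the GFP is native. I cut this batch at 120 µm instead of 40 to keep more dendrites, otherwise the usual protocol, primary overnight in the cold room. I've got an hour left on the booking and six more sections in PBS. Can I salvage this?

Yes, very likely. Red at both cut faces with a gap in the middle means the antibody didn't penetrate the 120 µm sections overnight. Native GFP needs no antibody, so the middle looks green-only.

For the remaining hour, image the outer 20 µm or so for colocalization, and take full GFP stacks of cells whose somata are clearly red there. Don't score deeper cells as negative.

Then stain the six spare sections free-floating, even if they have already had one round:

- Block and permeabilize for two hours at room temperature in 5% serum with 0.5% Triton.
- Incubate in anti-RFP for three days at 4 °C, rocking, in about 500 µl per section with 0.3% Triton and 0.02% azide.
- Give the secondary 24 to 48 hours, since it has just as far to travel, and wash for several hours after each antibody.

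Try two first, and check an XZ view for even red through the middle before committing the others. If the gap persists, move the primary to room temperature or use a dye-conjugated RFP nanobody, which penetrates better but amplifies less. Today's sections can be restained too if they're in non-hardening mountant. Just soak the coverslips off in PBS.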